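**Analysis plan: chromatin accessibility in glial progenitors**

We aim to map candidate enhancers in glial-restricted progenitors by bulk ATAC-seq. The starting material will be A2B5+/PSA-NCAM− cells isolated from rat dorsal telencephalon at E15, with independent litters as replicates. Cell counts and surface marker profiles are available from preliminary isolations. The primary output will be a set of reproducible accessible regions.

Bulk peaks pool signal from all nuclei, and here about four fifths would come from neurons that these surface markers cannot distinguish at any sorting stringency. We will therefore analyze only preparations expanded for about seven days on fibronectin/laminin in serum-free defined medium containing 10 ng/mL bFGF. Two passages, with unattached cells discarded, will exploit the neurons' poorer adhesion and survival. Because supporting evidence is sparse, inclusion will require zero βIII-tubulin+ cells among 300 in a parallel well. Peaks will be attributed to culture-expanded progenitors, without assuming that their chromatin matches the embryo's.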